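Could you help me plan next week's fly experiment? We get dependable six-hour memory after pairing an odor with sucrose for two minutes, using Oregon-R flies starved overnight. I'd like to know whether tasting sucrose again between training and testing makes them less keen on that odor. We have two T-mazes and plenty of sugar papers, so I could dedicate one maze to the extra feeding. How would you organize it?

Do the extra feeding in agar vials like your starvation housing, because feeding in the maze is likely to leave memory unchanged. Keep them unscented, as a novel odor with the sugar also preserves it.

At three hours, give five minutes on dried sucrose paper, alongside plain-paper controls. Rehouse without sugar and compare odor choices at six hours.

Choose vials even if you later train in vials, since a context switch isn't what matters. The reason is unknown and the evidence is narrow, so verify any other container against them.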